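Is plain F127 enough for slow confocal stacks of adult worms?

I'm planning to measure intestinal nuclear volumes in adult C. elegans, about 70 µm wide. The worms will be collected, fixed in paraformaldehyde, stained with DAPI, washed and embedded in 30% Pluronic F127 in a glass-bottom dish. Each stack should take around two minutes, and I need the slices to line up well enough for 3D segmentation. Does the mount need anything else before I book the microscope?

A confocal stack is built one plane at a time, so your first and last slices will be recorded two minutes apart. The software assembles them as though the specimen had stayed put, and any movement in between becomes a distortion of nuclear shape.

That matters for living adult C. elegans, which crawl through set 30% F127. Their mid-body covers roughly 100 µm in five seconds, or about 25 µm under a coverslip on 40 µm spacers. Detailed live work calls for brief sessions in gel with 30 µm spacers, which bring the mid-body and tail down to 1–2 µm over that interval while leaving the nose mobile. Labs get differing results on how well gel holds live animals, so those mounts should be checked with a short time-lapse.

Your worms, however, will have been through paraformaldehyde. Dead animals cannot crawl, and flattening them would risk deforming the nuclei you want to measure. An ordinary embedding will do.

1. Keep the 30% w/v F127 at 4°C so that it pipettes as a liquid.
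2. Transfer the washed worms to the dish and remove excess buffer, which would dilute the gel.
3. Cover them with cold F127, avoiding bubbles, and nudge them close to the glass so that they lie within the objective's working distance.
4. Put the lid on to limit drying, let the gel set at room temperature, and allow the dish to reach the temperature of the stage.
5. Image one plane repeatedly for the length of a stack, as you would to check stage drift with any fixed specimen.
6. Set the top and bottom of each stack to include whole nuclei, and acquire at your usual slice spacing.

Book the microscope and embed them just as you planned, without compression.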